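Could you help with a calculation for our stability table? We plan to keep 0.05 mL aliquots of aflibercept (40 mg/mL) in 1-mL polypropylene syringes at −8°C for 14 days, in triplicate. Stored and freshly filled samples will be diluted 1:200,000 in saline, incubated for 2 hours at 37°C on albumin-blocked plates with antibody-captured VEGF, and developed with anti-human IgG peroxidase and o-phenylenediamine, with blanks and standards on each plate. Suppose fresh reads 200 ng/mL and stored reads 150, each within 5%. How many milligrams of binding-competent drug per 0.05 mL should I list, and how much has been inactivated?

Let's start with what goes into the syringe: 0.05 mL at 40 mg/mL is 2.0 mg, and a 1:200,000 dilution should give 200 ng/mL. Now we follow the protein.

For 14 days it sits against polypropylene, so could the missing quarter simply be on the wall? That would take 500 µg. A protein monolayer holds roughly a few tenths of a microgram per square centimetre, and we wet roughly one square centimetre, or a few during expulsion. We might lose around a microgram, hundreds of times too little to explain the result.

At −8°C the solution may stay supercooled or partly freeze. If ice forms, the protein is crowded into the remaining liquid and meets ice surfaces, where it can unfold or aggregate. That is part of the storage damage we want to measure. It is then warmed, mixed, diluted and held at 37°C for two hours, so loose associations may come apart. What we count as lost is therefore binding that does not recover, which is appropriate for a stability table.

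The protein is most vulnerable to surfaces once it is dilute in plain saline, where tube walls could take an appreciable share. But the fresh sample makes the same journey and returns its nominal 200 ng/mL, so we have no sign of substantial loss there, and little reason to expect it only in the stored sample.

We can therefore use the ratio directly: 150/200 is 75% retained, equivalent to 30 mg/mL. List 1.5 mg of binding-competent aflibercept per 0.05 mL, against 2.0 mg fresh, with 0.5 mg (25%) inactivated as measured by VEGF-binding ELISA. Carrying through 5% on each reading gives roughly ±0.1 mg on both the retained and inactivated amounts.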